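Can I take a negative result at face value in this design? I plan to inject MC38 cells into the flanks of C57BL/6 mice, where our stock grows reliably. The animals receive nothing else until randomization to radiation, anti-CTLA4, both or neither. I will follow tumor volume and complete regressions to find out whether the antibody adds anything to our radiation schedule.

Best answer: Yes, provided your groups are large enough to detect a benefit you would care about.

The time to worry is when a graft has been helped past the immune system. An antigen-bearing pancreatic line, for example, takes in every mouse if one dose of anti-CD8 accompanies inoculation, and CD8 cells are back about three weeks later. Such animals can look normal, yet in some models a short immune interruption at implantation prevents cures by the very combination you are testing. Anti-CD8 has that effect when therapy begins while counts are still low. Whether it does after a three-week wait is unsettled, so those experiments need undepleted mice on the same therapy and CD103 staining of tumor-specific CD8 cells.

Your mice receive only tumor cells before randomization. Their first response to the graft runs uninterrupted, which leaves no recovery to monitor and no extra control to add.

Randomize at similar tumor sizes, measure blind, and compare the combination with radiation alone. Run your four arms as planned.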